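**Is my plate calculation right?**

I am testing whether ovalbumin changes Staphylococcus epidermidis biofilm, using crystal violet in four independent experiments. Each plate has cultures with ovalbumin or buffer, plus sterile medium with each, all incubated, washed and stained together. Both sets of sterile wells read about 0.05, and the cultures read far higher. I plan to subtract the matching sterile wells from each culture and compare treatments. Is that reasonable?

Yes, go ahead. Matched blanks cause trouble when a protein adds staining to sterile wells that it does not add equally to cultures, because the subtraction then removes too much and mimics inhibition. Your sterile wells read the same with and without ovalbumin, so there is no extra protein signal to oversubtract, and either blank gives essentially the same answer. Average the replicate wells, subtract the matching blanks as planned, and test the treatment difference across your four experiments. Include the sterile readings in your report.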